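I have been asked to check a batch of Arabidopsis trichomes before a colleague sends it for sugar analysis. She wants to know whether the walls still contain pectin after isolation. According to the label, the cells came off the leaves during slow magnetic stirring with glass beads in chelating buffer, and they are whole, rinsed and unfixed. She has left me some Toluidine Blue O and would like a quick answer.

Slow stirring means I should allow an hour. Vortexed trichomes colour in 5 minutes, probably because injury admits dye, but stirred ones mostly stay pale that early, and I could wrongly blame the chelator for stripping pectin. I will mix 20 µL each of suspension and 0.02% dye, leave the closed tube dark at room temperature for 60 minutes, and count pink-purple cells out of all cells examined. The hour is only a starting point, so if many are still faint I will stain longer before reporting any loss.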